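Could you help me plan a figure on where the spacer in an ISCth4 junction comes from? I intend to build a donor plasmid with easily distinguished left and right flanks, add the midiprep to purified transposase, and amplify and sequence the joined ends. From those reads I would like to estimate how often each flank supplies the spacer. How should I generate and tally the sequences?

ISCth4 junctions are detectable in vitro from linear donor but not from the same plasmid supercoiled, so your midiprep could leave you only PCR background to tally. The reason for this difference remains unsettled.

Before adding transposase, cut once outside the ends, flanks and amplicon. Include inactive-enzyme and one-end controls. Amplify with outward-facing primers and clone the expected band. Sequence about two dozen colonies initially, since most may not be junctions, and add more for a useful proportion. Count only true junctions from the linearized donor, assigning each spacer to its matching flank.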